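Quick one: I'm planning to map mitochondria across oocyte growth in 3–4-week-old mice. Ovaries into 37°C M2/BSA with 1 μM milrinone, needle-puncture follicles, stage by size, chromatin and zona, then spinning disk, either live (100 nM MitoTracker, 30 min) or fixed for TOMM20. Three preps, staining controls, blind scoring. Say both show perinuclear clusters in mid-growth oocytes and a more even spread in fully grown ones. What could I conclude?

My first thought is that needle puncture into milrinone medium is best established for fully grown oocytes, which come out of antral follicles easily and tolerate life outside them. Growing oocytes are more tightly attached to their granulosa cells and depend on them more. Could rougher release make their mitochondria clump? Live and fixed samples share that step, so their agreement wouldn't exclude it.

For that to explain the result, though, a brief disturbance would have to move much of the mitochondrial population to the nucleus, reproducibly, in healthy-looking cells of one stage. I'd expect injury to give variable, scattered clumps alongside shrinkage or granular cytoplasm. Growing oocytes have a protective zona and tolerate short handling in warm medium, and these are examined promptly. I think an isolation artefact is unlikely. Milrinone simply holds the fully grown cells in arrest, keeping both groups at the germinal vesicle stage.

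I also wonder about MitoTracker, whose uptake depends on membrane potential, so bright patches could just be more polarised mitochondria. But TOMM20 doesn't depend on potential, and the live images in turn rule out fixation as the cause.

I'd therefore conclude that mitochondrial distribution changes with growth stage, from perinuclear clustering in mid-growth to a more dispersed arrangement when fully grown. That probably reflects their arrangement in the ovary, and TOMM20 on sections of directly fixed ovary would let me state it as an in situ observation. I couldn't yet claim that the clusters are more active, form a distinct functional compartment or are needed for growth.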